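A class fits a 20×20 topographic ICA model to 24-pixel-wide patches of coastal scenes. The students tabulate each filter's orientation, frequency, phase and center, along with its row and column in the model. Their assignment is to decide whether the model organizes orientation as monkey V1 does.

The usual approach colors the model's grid by orientation, which wrongly assumes that the grid is smoothly retinotopic.

**Why does that matter?** Retinotopy here is only local, so distant clusters with different orientations can share an image location.

**What should the students do?** They should plot units at their fitted centers, unsmoothed, and test whether similar orientations cluster more than random points and shuffled labels do.

**What should they expect?** They will probably see salt-and-pepper mixing, which counts against monkey-like organization whatever pinwheels the grid displays.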